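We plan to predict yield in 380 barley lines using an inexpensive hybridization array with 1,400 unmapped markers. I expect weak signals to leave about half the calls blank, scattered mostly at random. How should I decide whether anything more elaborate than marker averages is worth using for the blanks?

The usual approach is to mask known calls and reject imputers that recover them badly, but that can discard better yield predictions. In cereal panels like yours, multivariate imputation gains most over averages under heavy missingness, just where recovery looks worst. Averages suffice up to about 20% missing per marker.

Keep markers with up to about 70% missing. Starting from averages, repeatedly predict each marker's blanks from the other markers by random forest regression, without phenotypes or rounding. Use that matrix for yield prediction even if masked-call R² is low.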